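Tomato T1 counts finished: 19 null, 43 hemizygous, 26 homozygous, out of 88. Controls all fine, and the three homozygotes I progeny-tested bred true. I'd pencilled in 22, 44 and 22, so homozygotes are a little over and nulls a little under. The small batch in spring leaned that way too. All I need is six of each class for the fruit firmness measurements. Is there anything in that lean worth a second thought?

No, that's an excellent fit to 1:2:1. Chi-square is about 1.16 with two degrees of freedom (p = 0.56), so chance alone would give a deviation at least that large more than half the time. With 88 plants, the null and homozygous counts each have a standard deviation of about four, and a small spring batch leaning the same way adds very little. Your controls and progeny tests support the calls too.

Go ahead with the firmness work. Pick six plants at random from each class, keep a spare or two, and mix their positions on the bench. Tag fruit at breaker so you can measure them all the same number of days later, since ripeness can easily swamp a genotype effect. Average several fruit per plant and treat the plant as your replicate.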